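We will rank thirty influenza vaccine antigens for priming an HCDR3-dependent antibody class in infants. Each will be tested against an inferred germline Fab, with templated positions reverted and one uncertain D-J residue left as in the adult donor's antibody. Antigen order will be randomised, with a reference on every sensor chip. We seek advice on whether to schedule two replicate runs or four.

Review. Drift between runs would ordinarily concern me, but the randomisation and shared reference cover it.

All the replicates, however, inherit one choice, in which a detail from one individual is assumed to hold for the intended population. Where individuals produce that detail independently, the assumption can be wrong, and repetition merely measures the wrong thing more precisely.

Infants will form their own junctions, whereas the retained residue comes from an antibody already selected for binding. It may make poor antigens look sufficient in all four runs. This is only a suspicion for influenza, since the support is one site in one HIV antibody.

Before booking any runs, I would establish which residue people commonly make there. Obtain deep heavy-chain repertoires from several unexposed donors, for which cord blood would suit. Search for the same D-J junction with its spacing intact and any amino acid permitted at that site, scoring each clonotype once per donor. Adopt the most frequent, even if it is neither mature nor D-encoded. If it differs from yours, compare the two Fabs in a pilot, and set the replicate number from the scatter obtained with the repertoire-based one.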